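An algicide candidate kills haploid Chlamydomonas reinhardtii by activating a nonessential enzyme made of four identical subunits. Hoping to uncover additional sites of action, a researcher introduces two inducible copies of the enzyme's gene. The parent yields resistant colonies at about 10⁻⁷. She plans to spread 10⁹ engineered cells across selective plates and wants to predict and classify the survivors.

**How many colonies should she prepare for?**

She should allow for 10⁹ × 10⁻⁷, or about 100. Multiplying three frequencies predicts none, but overlooks mixed tetramers. A simple assembly fault in one copy's product can hold normal subunits in inactive complexes. Evidence for this is scant and bacterial, so she should pilot independent cultures beside the parent and reconsider the design if frequencies match.

**How should she decide which copy matters most?**

She should quantify the enzyme in both strains under every combination of inducer and algicide, including neither. The shares during algicide exposure are what count. If treatment induces the native gene, it could outproduce both transgenes together, whatever untreated cells suggest.

**Would weakly resistant colonies reveal another site of action?**

They would not on that evidence alone. Mutating a poorly expressed copy may protect slightly, whereas mutating the main contributor may protect strongly. She should measure resistance across a wide dose range, sequence each copy and promoter separately in every class, and pursue other targets only where all are intact.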